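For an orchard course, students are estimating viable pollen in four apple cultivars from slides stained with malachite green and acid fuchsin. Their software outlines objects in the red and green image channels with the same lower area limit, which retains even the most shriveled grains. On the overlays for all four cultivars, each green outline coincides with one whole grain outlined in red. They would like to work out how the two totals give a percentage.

Let a sample contain N grains, of which a fraction p have cytoplasm. Full and empty grains both appear in red, and the area limit retains them all, so the red total is N. The full grains contribute pN objects to green.

If each full grain also brought an average of f separately counted droplets of stained material, the green total would become pN(1 + f), while red would stay at N. The ratio would be p(1 + f). This happens in some genotypes, probably through cytoplasm escaping during staining, and it is the reason for sometimes raising the green area limit to just short of viable grain size.

Such a droplet would leave a green outline with no red partner. The students' overlays pair every green outline with its own whole grain, so f is zero in all four cultivars and the ratio is pN / N = p.

They can proceed with their existing settings. For each sample, they should total the counts across images and calculate 100 × green / red. This estimates the percentage containing cytoplasm, which may exceed the percentage that germinates.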